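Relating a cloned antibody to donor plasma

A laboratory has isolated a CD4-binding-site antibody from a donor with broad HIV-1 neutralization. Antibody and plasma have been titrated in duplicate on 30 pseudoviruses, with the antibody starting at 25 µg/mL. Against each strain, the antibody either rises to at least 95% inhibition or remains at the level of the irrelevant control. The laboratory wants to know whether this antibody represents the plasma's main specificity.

An IC50 exists only if a curve reaches 50% inhibition. When an antibody blocks just a fraction of each virus population and several curves flatten near or below that level, IC50 understates its breadth. Such panels are better scored at absolute IC20, checked against control antibodies.

Here, every responding curve reaches at least 95%, and the remainder show no activity above background. No partial neutralization is being hidden, so IC50 is the right measure. A lower cutoff would only bring the readout closer to the noise.

Fit the curves and call a strain sensitive if its IC50 is within 25 µg/mL. Cross-tabulate these calls against plasma calls made at a preset threshold, such as ID50 above 100. Next, calculate Spearman's correlation between IC50 and ID50, giving resistant strains a tied rank as least potent. Substantial overlap and a strong negative correlation support a shared specificity. Report maximum inhibition and breadth, and confirm the assignment by testing whether epitope mutants that resist the antibody are also less sensitive to plasma.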